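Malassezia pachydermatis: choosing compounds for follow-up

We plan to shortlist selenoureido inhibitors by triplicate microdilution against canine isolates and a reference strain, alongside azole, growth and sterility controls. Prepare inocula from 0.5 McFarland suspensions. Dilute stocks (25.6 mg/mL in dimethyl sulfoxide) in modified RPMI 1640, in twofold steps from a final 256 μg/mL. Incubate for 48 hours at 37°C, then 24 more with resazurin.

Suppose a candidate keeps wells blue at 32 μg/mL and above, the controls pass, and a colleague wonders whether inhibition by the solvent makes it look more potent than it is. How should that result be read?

I'll start with how much solvent reaches the wells. Taking 25.6 mg/mL down to 256 μg/mL is a hundredfold dilution, so the top well contains 1% dimethyl sulfoxide. Diluting in medium lowers the solvent along with the compound, leaving 0.125% at 32 μg/mL. Dimethyl sulfoxide can disturb yeast membranes, and 1% might slow growth slightly, but complete suppression generally takes several percent. It is very unlikely that 0.125% would keep a well blue through a full day with resazurin.

Could the compound be acting on the dye instead? Selenoureas are redox active, but direct reduction of resazurin would turn wells pink and hide inhibition. Further reduction gives a colourless product, so neither reaction explains blue wells.

I also wonder about the lipid supplements usually present in Malassezia media, which, like the plate plastic, can take up hydrophobic compounds. That would tend to lower the free concentration and understate potency. Meanwhile, the passing growth control shows that this medium and incubation support enough metabolism to change the dye.

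I would read this as real inhibition by the candidate, with a minimum inhibitory concentration of 32 μg/mL under these conditions, given that the 16 μg/mL wells turn. A matched solvent series would document the point for my colleague, but I would expect normal growth at 0.125%. The compound can be ranked for follow-up on that value, although showing that it kills the yeast would require subculture.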